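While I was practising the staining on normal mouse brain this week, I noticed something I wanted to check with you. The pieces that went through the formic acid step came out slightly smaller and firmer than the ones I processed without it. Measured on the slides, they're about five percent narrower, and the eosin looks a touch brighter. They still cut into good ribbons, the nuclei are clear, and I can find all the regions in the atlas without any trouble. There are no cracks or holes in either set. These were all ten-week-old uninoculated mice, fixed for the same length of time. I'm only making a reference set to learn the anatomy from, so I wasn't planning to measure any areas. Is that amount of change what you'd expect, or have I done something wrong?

Yes, that's the sort of change I'd expect, and you haven't done anything wrong. Formic acid treatment commonly leaves tissue a little smaller and firmer, and it can alter eosin uptake. With good ribbons, clear nuclei and recognisable regions, five percent makes no difference for learning the anatomy.

Keep both sets and label which had formic acid. The treated set will be the better comparison for study brains processed that way, and matching atlas levels by landmarks such as the hippocampus and ventricles gets around any size difference. If the brighter pink bothers you, shorten the eosin step slightly, but otherwise carry on as you are.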